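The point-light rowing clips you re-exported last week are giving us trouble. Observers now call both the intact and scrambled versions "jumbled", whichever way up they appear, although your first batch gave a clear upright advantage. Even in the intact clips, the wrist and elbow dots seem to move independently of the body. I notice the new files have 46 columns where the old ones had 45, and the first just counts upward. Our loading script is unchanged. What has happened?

The extra column is almost certainly a frame index written out during the re-export, and your unchanged loader is reading it as a coordinate. Sorry for the trouble that has caused. The original 45 columns fit 15 markers with x, y and z each, so everything is now being read one place out. Assuming that order, each dot takes its x from the previous marker's z, its y from its own x, and its z from its own y. That scrambles even the intact clips, explaining both the wandering joints and the lost upright advantage.

Drop the first column before any reshaping, scaling or scrambling, or save copies without it. If the export uses pandas, setting index=False in to_csv prevents it recurring. Make the loader insist on exactly 45 coordinate columns, too.

To confirm, play one corrected intact clip beside its first-batch counterpart and compare the first few rows. If it still looks wrong, check whether the marker order, axis order or header row also changed, and use the first batch until they agree.

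Regenerate any scrambled or inverted clips made from the misread coordinates. Sessions run with the new files will need excluding and repeating, because those observers never saw an intact rower, but your first-batch results are unaffected.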